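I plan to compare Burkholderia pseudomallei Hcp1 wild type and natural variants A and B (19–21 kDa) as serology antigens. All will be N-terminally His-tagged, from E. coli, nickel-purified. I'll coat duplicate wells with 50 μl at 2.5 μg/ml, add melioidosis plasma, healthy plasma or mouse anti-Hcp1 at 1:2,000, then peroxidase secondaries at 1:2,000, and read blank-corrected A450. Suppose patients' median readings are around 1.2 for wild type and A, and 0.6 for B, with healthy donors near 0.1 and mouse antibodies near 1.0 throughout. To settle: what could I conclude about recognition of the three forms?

Picture an Hcp1 molecule arriving in your well. It is part of a 125 ng dose, meets the plastic over minutes to hours, sticks, and then sits through blocking, washes and antibody incubations. If B adsorbed poorly or washed off more readily, patients' antibodies would find less of it. To explain your result, there would need to be roughly half as much accessible B. But the mouse antibodies meet protein that has been through the same steps, and they read about 1.0 on all three, well below the usual optical ceiling. A shortfall that large should ordinarily show there too. It could be masked if the mouse signal had plateaued with respect to antigen, which a short coating titration would check, but nothing here points that way.

While it sits on the plastic, the molecule may also flatten or partly unfold, and Hcp1 rings may expose different faces. Could B lose its epitopes only at that point? It would have to respond quite differently from two closely related, identically tagged proteins while keeping its mouse reactivity intact. That is possible, but less likely than its sequence differences altering epitopes, directly or through folding and assembly. In either case, the coated form is the one that matters for your serology assay. The healthy readings near 0.1 also show that none of the preparations is simply sticky for human antibody.

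You could reasonably conclude that patients' antibodies recognize all three forms, with wild type and A recognized similarly and B giving about half the signal, or 0.5 versus 1.1 above healthy background. Unequal coating is an unlikely explanation, and wild type or A gives the better signal window in this format. The readings don't establish a twofold difference in affinity or titer, or identify which epitopes differ.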